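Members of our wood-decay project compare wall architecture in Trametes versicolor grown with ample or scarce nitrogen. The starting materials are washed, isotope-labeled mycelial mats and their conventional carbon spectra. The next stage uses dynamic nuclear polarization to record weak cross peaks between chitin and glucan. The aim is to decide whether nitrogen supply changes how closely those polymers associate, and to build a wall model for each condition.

These cross peaks become visible when polarization flows from added radicals into nearby polymers. A mat that is merely stirred with radical can receive none, however long you wait, probably because its walls exclude the radical. Real contacts then vanish into noise and distort the model.

1. Cover about 5 mg of moist mat with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), which freezes as a glass.
2. Grind them together thoroughly for 10–15 minutes. This step matters most, because it can turn no gain into roughly thirtyfold.
3. Cool about 3 mg in a 3.2 mm sapphire rotor to about 100 K, where transfer is efficient.
4. Determine the on/off ratio and buildup at 99–105 ppm, since those peaks belong to the wall. Aim for about 30 and 3–5 seconds, but test both cultures, as these values are little tested across species.
5. Regrind any sample with enhanced solvent and poorly enhanced wall before comparing contacts, so that preparation is not mistaken for biology.
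6. Repeat the conventional spectra after grinding, because the models should describe native structure.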